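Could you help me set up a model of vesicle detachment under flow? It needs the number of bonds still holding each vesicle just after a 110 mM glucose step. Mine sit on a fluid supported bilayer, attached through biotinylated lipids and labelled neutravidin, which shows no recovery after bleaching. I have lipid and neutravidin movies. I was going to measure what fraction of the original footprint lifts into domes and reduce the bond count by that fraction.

Lipid-anchored bonds that never recover from bleaching can still slide away intact from a blister, because stretching drives them much harder than thermal motion does. Your subtraction could therefore count surviving bonds as broken. Expect dark, linker-free holes at the domes, small and peripheral if the layer is crowded. Sum background-subtracted neutravidin intensity over the adhered area, including any newly spread membrane, and correct for photobleaching. Multiply your starting bond count by the after-to-before ratio. It should stay near one early on, but evidence is limited, so measure it for each vesicle.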